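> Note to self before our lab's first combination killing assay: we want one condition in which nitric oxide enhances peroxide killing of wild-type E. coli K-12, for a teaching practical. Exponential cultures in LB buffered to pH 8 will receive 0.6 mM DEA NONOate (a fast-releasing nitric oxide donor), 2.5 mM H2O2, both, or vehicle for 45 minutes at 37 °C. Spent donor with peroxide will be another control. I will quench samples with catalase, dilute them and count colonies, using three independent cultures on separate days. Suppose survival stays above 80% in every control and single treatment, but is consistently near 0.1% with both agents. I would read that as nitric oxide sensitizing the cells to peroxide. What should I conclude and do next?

Two independent treatments that each spare over 80% should together spare at least 64%, so 0.1% would be several hundred times lower than expected. Plating noise will not do that on three separate days. What I have not measured is nitric oxide itself, and I am assuming that the donor delivers it during the exposure.

Suppose it doesn't. I know that DEA NONOate has a half-life of about two minutes at pH 7.4 and 37 °C, and that alkali slows its decay. Could it sit intact at pH 8 while something else does the damage? A fourfold drop in proton concentration suggests a half-life near eight minutes, which still releases nearly everything within 45 minutes. Diethylamine, nitrite or the stock's alkali might be alternative culprits, but spent donor supplies those too, and with peroxide it leaves the cells alive. The activity therefore belongs to something transient from fresh donor, and nitric oxide or its reactive products fit best.

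Could the deaths happen after sampling instead? Nitric oxide inhibits catalase, so my quench might fail and carry peroxide onto the plates. By then, though, the donor should be almost exhausted, that inhibition is reversible, and dilution further lowers both agents. Temporary growth arrest is no better an explanation, since cells given donor alone form colonies normally. Clumping would have to gather roughly a thousand cells per colony, only in the combined treatment, and I see no plausible cause for that.

Real sensitization needs much less special pleading. Nitric oxide is known to inhibit respiration and peroxide removal in E. coli, which can favour iron-driven DNA damage. My counts would not establish that mechanism, but the practical does not need one. Nor does it need the effect to hold in other media or at another pH.

With those numbers, I would conclude with good confidence that nitric oxide released from the donor sensitizes this strain to peroxide under these conditions. I will adopt the condition unchanged and write it up for the class.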